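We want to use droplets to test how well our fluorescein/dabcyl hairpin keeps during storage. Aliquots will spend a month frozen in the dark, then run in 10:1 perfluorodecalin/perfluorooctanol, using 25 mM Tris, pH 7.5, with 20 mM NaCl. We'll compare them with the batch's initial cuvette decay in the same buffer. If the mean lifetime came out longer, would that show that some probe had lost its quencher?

Fluorescein's sensitivity to pH might seem the danger, but both measurements share one buffered pH.

Your before and after also differ in format, though. A probe enclosed by another liquid can report differently from the same probe in bulk, and that difference gets attributed to whatever you meant to test.

Here storage would take the blame. Low salt distorts this hairpin's decay in your carrier, probably by way of the droplet surface, while having no such effect in a cuvette. Whether it would lengthen your mean lifetime needs measuring, but you might discard perfectly good probe. So that result wouldn't establish damage.

The distortion goes away at higher salt. Make both measurements in 150 mM NaCl, with 25 mM Tris and 0.2 mM MgCl2, in every aqueous line. On the first day, verify that fresh probe gives matching decays in droplets and cuvette, adding more salt to both if necessary. Then compare the stored aliquots with that baseline.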